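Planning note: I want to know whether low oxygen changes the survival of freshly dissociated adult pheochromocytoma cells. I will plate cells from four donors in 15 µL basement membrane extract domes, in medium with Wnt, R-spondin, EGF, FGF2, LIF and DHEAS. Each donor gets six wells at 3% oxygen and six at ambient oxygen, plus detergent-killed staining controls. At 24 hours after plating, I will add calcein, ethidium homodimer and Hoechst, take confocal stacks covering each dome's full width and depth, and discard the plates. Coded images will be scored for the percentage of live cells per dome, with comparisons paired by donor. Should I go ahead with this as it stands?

The endpoint is the live fraction one day after plating, so the question is whether anything other than survival could shift that fraction between oxygen conditions.

In longer pheochromocytoma cultures, stromal or sustentacular cells can expand while the chromaffin cells dwindle, and calcein cannot tell them apart. At 24 hours, however, freshly dissociated adult cells have had almost no opportunity to divide. Some non-tumour cells will be counted, but both arms start from the same donor suspension, and overgrowth cannot plausibly create a difference. Long-term effects of the growth factors on differentiation are similarly beside the point.

Dead cells could disintegrate and vanish from the denominator, making the more damaging condition look healthier. Over one day, though, the matrix should retain most corpses and their stainable nuclei. Death caused by dissociation will add background, but it is shared within each donor. Uneven settling or greater death at the dome centre would bias a single optical plane, which the full stacks avoid, while the killed controls show whether ethidium reaches and labels cells throughout the gel.

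Oxygen at the cells will not exactly match the incubator setting, but small domes under an ordinary depth of medium should equilibrate within a few hours, leaving a substantial contrast for most of the exposure. Brief reoxygenation during staining is unlikely to cause much new membrane failure before imaging, and later dye toxicity is irrelevant because the plates are discarded.

Finally, four donors provide four biological replicates, whatever the number of wells. The paired analysis respects this, although a small or genotype-dependent effect could be missed, so a null result would not establish equivalence.

None of these presents a serious risk of a misleading comparison of 24-hour survival in these preparations. The experiment should go ahead as it stands.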